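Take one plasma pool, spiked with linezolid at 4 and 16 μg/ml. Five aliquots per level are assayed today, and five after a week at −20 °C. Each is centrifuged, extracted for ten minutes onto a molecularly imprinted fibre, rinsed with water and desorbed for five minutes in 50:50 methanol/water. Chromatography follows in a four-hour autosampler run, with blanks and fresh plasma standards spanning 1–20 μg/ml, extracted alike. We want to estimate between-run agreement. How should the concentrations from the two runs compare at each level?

Suppose we get clean blanks and two good calibration lines, yet the second run reads low. Working backwards, what happened to those aliquots that didn't happen to the fresh standards? They spent a week frozen and were thawed once, so any storage loss would look like between-run disagreement.

How much loss would matter? We'd need roughly 10–15%, or about 0.5 μg/ml at the low level and 2 μg/ml at the high one. Linezolid is a robust molecule near neutral pH, and its ring and amide aren't readily cleaved by plasma enzymes. Substantial breakdown takes conditions such as strong alkali, oxidants or prolonged light, so a week at −20 °C should cost very little. Four hours in methanol and water is similarly mild, and both runs and their standards share that wait.

Could we instead spin drug away with the precipitate that forms on thawing? Linezolid is well below its solubility limit and only about 30% protein bound, mainly to albumin, which stays dissolved. A little fibrin can't plausibly carry off a tenth of it, provided we thaw fully and mix before centrifuging.

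Finally, the fibre might extract less efficiently a week later. That would lower peak areas, but our fresh plasma standards undergo the same extraction, so the change largely cancels when we calculate concentrations. What remains is ordinary variation in timing and standard preparation, which is part of what we want to measure.

We should therefore get about 4 and 16 μg/ml in both runs, with no meaningful downward shift. As a rough expectation, the means will agree within 5–10%, inside the usual 15% allowance, with somewhat greater relative scatter at 4 μg/ml. We can reasonably read the difference as between-run analytical variation.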